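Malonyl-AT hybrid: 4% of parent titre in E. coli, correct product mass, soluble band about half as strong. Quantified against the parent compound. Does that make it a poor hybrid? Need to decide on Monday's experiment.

Not necessarily. A drop to 4% is common for a first AT swap, and the correct mass suggests the hybrid works. Half the soluble protein explains only about twofold, though, leaving roughly twelvefold to account for.

My first suspect is impaired catalysis from the new domain junctions, followed by downstream domains handling the unbranched intermediate poorly. Malonyl-CoA is also scarce, so with propionate feeding even a malonyl AT can mostly load methylmalonyl-CoA. The 4% itself is approximate, since the two compounds may ionise or extract differently, although one methyl group is unlikely to explain the whole gap.

On Monday, I'd run parent and hybrid in triplicate at your usual temperature and at 18°C, with about 0.1 mM IPTG. If you feed propionate, add a hybrid set at a quarter of the usual dose, keeping some for any starter or other modules that need it. Measure titre, OD and soluble protein, and search the hybrid's LC-MS data for parent compound (14 Da heavier) and truncated or unreduced products. Spike parent compound into blank culture before extraction to check recovery and suppression.

If titre rises with soluble protein, work on folding. If less propionate helps or the hybrid makes much parent compound, add matC and matB (malonate importer and CoA ligase) and feed 20 mM sodium malonate alongside the propionate before judging it. Shunt products that have passed the swapped module point to downstream processing. If nothing shifts, even with more malonyl-CoA, build two or three alternative junctions in the KS-AT and post-AT linkers, then try another donor AT. If you only need material for characterisation, scaling up may be quicker.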